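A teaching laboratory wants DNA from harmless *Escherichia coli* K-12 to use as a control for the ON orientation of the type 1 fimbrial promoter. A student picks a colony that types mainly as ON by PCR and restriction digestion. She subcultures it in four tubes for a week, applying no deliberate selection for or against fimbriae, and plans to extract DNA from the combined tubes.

Question 1. Does starting from one colony ensure an ON population?

It does not. Recombinases invert the promoter spontaneously, so OFF cells arise without selection. Likewise, clonal *Borrelia hermsii* changes serotype in antibody-deficient SCID mice, where most day-10 cultures should be presumed mixed, although the evidence is limited.

Question 2. How can she tell what each tube contains?

She should amplify the promoter region from each tube and cut it with an enzyme that distinguishes the orientations. She then runs digested and undigested products beside those from the original colony, with a control for complete digestion. Both patterns in one lane indicate a mixture. Merely finding the ON bands does not show purity.

Question 3. What should she change?

She should harvest much sooner, choose the time by typing successive samples, and pool only acceptable tubes. Timing must be checked in the system being used. Even for *Borrelia*, the suggested day-3 harvest is borrowed from immunocompetent mice. If she needs a strictly ON control, she can use a synthetic DNA fragment in that orientation.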